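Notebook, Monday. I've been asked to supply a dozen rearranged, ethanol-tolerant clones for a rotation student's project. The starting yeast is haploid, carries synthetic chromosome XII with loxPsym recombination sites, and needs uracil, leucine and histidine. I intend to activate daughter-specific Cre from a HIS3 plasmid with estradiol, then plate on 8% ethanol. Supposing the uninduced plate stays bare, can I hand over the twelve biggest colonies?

I can't, since growth won't tell me what happened to the chromosome. With this strain and selection, only about a quarter of survivors show PCR changes, and most PCR negatives that get sequenced show no rearrangement either. A bare control doesn't prevent that.

What I need most is simultaneous selection for a heritable mark of Cre activity. At HO, I'll put URA3 and LEU2 facing each other, both lacking start codons, between oppositely oriented wild-type loxP sites. One outside promoter and start codon will drive URA3 until inversion switches expression to LEU2.

I'll try 8 hours in 1 µM estradiol first, then select for three days on leucine-free plates containing 8% ethanol. Colonies will be scarce, so I should pour extra plates, but in this background most or all will be rearranged.

The flip only proves that Cre acted, so each keeper still needs PCR across loxPsym sites or sequencing. The student must also backcross to map any change, then rebuild it in the parent, before crediting it with tolerance. I'll start on the cassette today.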